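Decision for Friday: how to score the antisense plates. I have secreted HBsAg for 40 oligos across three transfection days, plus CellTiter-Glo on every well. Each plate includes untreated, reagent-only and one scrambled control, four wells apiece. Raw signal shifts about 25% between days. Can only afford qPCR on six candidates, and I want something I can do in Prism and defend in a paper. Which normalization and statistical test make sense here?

I'd divide each well's blank-subtracted HBsAg by its CellTiter-Glo signal, then express that relative to the same plate's scrambled mean, which corrects the daily shift. I'd flag oligos below 80% viability and check that scrambled tracks reagent-only. If a length- and chemistry-matched scrambled is itself active, I'd keep it as the reference, also report against untreated, and confirm hits with another carrier. Branched PEI complexed with short DNA can lower HBsAg regardless of sequence, so using reagent-only could overstate knockdown.

Assuming every oligo ran each day, I'd log2-transform and average within days, giving n = 3. In Prism, I'd run one-sample t tests against zero, followed by Benjamini-Hochberg correction at 5% FDR. If each ran on only one day, I'd rank without p values.

With so little power, I'd choose the six by knockdown size and consistency. For their qPCR confirmation, I'd use repeated-measures ANOVA on delta Ct from three fresh transfections, with Dunnett's test against scrambled.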